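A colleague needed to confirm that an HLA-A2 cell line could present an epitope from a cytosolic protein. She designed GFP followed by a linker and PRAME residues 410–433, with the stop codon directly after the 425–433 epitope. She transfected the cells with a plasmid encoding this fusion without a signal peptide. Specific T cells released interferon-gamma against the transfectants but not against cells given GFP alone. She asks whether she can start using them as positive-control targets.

The cells make this fusion themselves, from a plasmid, and without a signal peptide it is translated in the cytosol. That settles how to read the result.

A construct ending at an epitope's last residue causes trouble when purified fusion is added to the medium and presentation is taken as proof of entry. The finished C-terminus allows loading onto surface class I, so such experiments need a native downstream tail that makes presentation depend on proteasomal cleavage.

Here, nobody bathed the cells in protein, and no claim is being made about a protein crossing a membrane. The antigen starts in the compartment she cares about. Ending at the epitope is an ordinary design for an expressed antigen, and it simply saves the cell one cut. Her GFP-only control shows that the response depends on the PRAME segment, rather than on transfection or the line's own antigens.

Her reading is sound, and she has no reason to add a tail or run a cold incubation. She can use the transfectants as planned, keeping GFP-only cells alongside them.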